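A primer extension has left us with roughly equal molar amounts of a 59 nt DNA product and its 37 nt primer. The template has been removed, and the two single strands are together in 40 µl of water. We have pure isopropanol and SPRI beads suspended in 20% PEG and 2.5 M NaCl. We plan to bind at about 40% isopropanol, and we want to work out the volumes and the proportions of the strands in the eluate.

Most people would first assume that so much alcohol captures both strands fairly well, perhaps half the primer and most of the product. That overestimates primer recovery severalfold.

DNA collects on beads when PEG, salt and alcohol drive it out of solution, and shorter strands need more alcohol. Each length therefore has its own steep binding curve. At 7.5% PEG, the midpoint lies near 39% isopropanol for 58 nt but near 48% for 37 nt. Choosing 41% puts us between them, capturing about four-fifths of the product and a tenth of the primer. Since output equals input times fractional recovery, expect roughly seven product molecules per primer.

Now derive the volumes. Diluting 20% PEG to 7.5% makes the bead suspension 0.375 of the total, V. Isopropanol takes Q/100, and the sample, X, fills the remainder, so V = X/(0.625 − Q/100). Here V is 186 µl, requiring 70 µl of beads and 76 µl of isopropanol.

These predictions are approximate. Measure each strand's recovery separately at 38%, 41% and 44%, then check the mixture by electrophoresis.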